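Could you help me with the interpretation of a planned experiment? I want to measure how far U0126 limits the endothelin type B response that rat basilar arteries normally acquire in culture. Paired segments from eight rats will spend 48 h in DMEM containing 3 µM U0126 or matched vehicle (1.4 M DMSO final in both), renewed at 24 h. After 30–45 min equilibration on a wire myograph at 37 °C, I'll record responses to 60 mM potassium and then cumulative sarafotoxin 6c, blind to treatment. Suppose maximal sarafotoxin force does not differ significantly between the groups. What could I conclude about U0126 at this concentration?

Let's start with what the organ culture method relies on. It was built around living arteries in nearly isotonic medium, whose smooth muscle can transcribe and translate new ETB receptors and still contract two days later. We need to ask whether our segments will keep those abilities.

Neat DMSO is about 14 M, so 1.4 M is about 10% by volume, roughly a hundred times the usual vehicle level. Cells tolerate that during cryopreservation because they are cold and warm exposure is brief. We would hold a thin-walled artery in it for 48 hours at culture temperature, with a fresh dose halfway. A few percent can already disturb membranes, gene expression and survival over that time, so at 10% we should expect severe injury.

Could the matched vehicle or the equilibration save us? Matching only ensures that both groups are injured. Washing can reverse DMSO's acute relaxant effect, but it cannot restore dead cells or replace two days of receptor synthesis. We will most likely see weak or absent potassium contractions and little sarafotoxin response in either group. The controls would then have no acquired response for U0126 to prevent, and normalising to a tiny potassium contraction would only magnify noise.

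So we could conclude nothing about the efficacy of 3 µM U0126 from that null result. If 1.4 M is a slip for 14 mM or 1.4 mM, this objection disappears. Otherwise, we should dilute a 10 mM stock to 3 µM, giving 0.03% DMSO, about 4 mM, and match that in the controls. We then confirm that vehicle segments contract well to potassium and respond much more to sarafotoxin than fresh segments do. With that established, the paired difference and its confidence interval tell us how much inhibition we can exclude.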